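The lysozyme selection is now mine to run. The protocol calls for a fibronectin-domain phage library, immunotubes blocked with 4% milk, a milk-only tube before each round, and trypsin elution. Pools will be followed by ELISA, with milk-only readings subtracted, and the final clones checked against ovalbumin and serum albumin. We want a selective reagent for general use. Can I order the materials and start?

I notice that the blocker is assumed to have dealt with its own binders, and any signal on it is then subtracted away. If a crude blocker holds something akin to the target, clones recognising both could persist unseen, perhaps because that component is partly masked during depletion.

In my tubes that would be α-lactalbumin, which folds like lysozyme. Neither control resembles it, so I could hand out a cross-reactive clone labelled selective.

I need to add bovine α-lactalbumin to the order, because milk depletion can leave clones that bind it every bit as well as lysozyme. I'll keep the raw milk-only readings, and treat anything like half the target signal as a warning. Whatever they show, each clone gets matching twofold titrations on both proteins, about 0.08 to 10 µM, and its record will give the homologue's Kd divided by the target's.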